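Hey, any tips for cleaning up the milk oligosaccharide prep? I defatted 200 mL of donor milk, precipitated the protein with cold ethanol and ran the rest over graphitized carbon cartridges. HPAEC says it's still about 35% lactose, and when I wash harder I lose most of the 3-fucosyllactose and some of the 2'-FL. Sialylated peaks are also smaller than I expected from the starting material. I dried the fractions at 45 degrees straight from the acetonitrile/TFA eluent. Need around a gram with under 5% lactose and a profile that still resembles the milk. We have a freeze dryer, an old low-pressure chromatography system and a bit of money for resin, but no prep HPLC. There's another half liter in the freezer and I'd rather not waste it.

I'd switch to size exclusion on your low-pressure system. Carbon holds 3-FL about as weakly as lactose, so washing harder won't separate them. Your sialylated sugars probably hydrolyzed while drying warm in TFA. Check for free sialic acid by HPAEC, and if there's little, look for them in the washes or still on the cartridges. From now on, neutralize acidic fractions immediately with ammonium bicarbonate, evaporate the acetonitrile below 30°C and freeze-dry.

Pack Bio-Gel P-2 fine in a column around 2.6 by 100 cm and run water at 0.3 to 0.5 mL/min. Start with 300 to 500 mg of sugar in 5 mL, collecting 5 mL fractions. Sialylated and larger sugars emerge first, with the fucosyllactoses just ahead of lactose. Pool everything before the lactose and rerun the overlap.

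Practice on your existing prep, but use the frozen milk for the final material, since hydrolysis is irreversible. That half liter should contain a few grams of oligosaccharides and about 35 g of lactose, so process 250 mL first. After deproteinizing, concentrate to a syrup, seed with lactose and chill for a couple of days to crystallize much of it, checking the crystals for losses.

If that still means too many runs, trial Kluyveromyces lactase on an aliquot before the column, watching for LNnT loss and new galacto-oligosaccharide peaks.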